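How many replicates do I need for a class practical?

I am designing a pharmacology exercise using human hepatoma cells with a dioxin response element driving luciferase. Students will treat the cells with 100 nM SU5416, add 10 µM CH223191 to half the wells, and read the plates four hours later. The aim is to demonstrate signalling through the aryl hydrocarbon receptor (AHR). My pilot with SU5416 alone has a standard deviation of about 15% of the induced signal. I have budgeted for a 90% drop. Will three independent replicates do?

Sizing the experiment from the antagonist excess is common, but it assumes a blockade you are unlikely to get. CH223191 is selective about which agonists it inhibits, and the very potent SU5416 mostly gets past it in short hepatoma reporter experiments. Your students would probably see two similar bars and wrongly decide that AHR is not involved.

As a planning guess, allow for a drop of zero to 20%. For 80% power at 5% significance, you need about 16 × (SD / difference)² independent replicates per group. With your SD, a 20-point drop takes about nine and a 10-point drop about 36. With three, have students report a confidence interval and avoid claiming that there is no inhibition.

Try it in your own cells before term, because the published basis is slim and results from different groups conflict. Titrate both compounds, and run 1 nM TCDD yourself to prove that the antagonist works. For the class, either choose an agonist you have shown to be sensitive, or keep SU5416 and compare wild-type with AHR-deficient cells, where its induction should vanish.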